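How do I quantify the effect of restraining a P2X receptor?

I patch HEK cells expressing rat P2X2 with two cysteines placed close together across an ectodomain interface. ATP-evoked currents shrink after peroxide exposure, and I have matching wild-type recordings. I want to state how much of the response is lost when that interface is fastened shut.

Best answer: Record each cysteine on its own first. Peroxide can cripple a channel through one free thiol, with no recovery in DTT, so comparison against wild type may overestimate the restraint's contribution.

For a potentially cleaner measurement, expose fresh cells to 1 µM copper sulfate for about 40 seconds. Inhibition should need both cysteines, withstand washout and yield to one minute of 10 mM DTT. This dose comes from one mouse ENaC pair, and copper can modulate P2X receptors, so test wild type and both singles. Quantify with whichever reagent alters them least.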